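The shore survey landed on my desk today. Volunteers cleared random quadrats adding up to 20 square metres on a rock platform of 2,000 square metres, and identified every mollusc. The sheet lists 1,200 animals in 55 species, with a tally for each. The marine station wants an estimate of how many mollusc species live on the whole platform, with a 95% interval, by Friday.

First I need a goodness-of-fit test for the logseries. Assuming it passes, s = α ln(1 + n/α), with s = 55 and n = 1,200, gives α ≈ 12. Taking a = 20 and A = 2,000, I get ω = aα/n ≈ 0.2 and a total of S = α ln(1 + A/ω) ≈ 110.

Half of those species are ones nobody saw, and my interval has to reflect that. Fisher's count variance won't, because it settles at α ln 2 whatever share of the rock was cleared. Its standard error of about three would be far too confident.

Instead I'll take Var(S) ≈ U + (U/α − X + x)² × α/(s/α − x), where U = S − s, x = a/(a + ω) and X = A/(A + ω). That makes roughly 125, so my standard error is 11 and my interval is about 88 to 132.

Before Friday I'll simulate surveys from the fitted model and refit them to check coverage. My covering note must say that the range assumes a logseries over the whole platform and makes no allowance for molluscs clustering in crevices.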